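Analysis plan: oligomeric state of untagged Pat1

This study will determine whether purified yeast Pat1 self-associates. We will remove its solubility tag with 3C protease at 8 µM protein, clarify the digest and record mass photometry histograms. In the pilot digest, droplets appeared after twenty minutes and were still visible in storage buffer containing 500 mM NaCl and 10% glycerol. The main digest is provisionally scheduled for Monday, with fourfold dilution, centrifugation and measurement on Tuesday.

Droplets surviving salt and glycerol mean that centrifugation could discard Pat1. It condenses below 1 µM, so fourfold dilution is unlikely to help. We will instead screen pH-adjusted arginine at 0, 50, 100, 250, 500 and 750 mM within an hour of condensation, because day-old droplets require more. At equal protein concentration, we will select the lowest dose whose supernatant gel band nearly matches an equal unspun volume. That dose will be maintained until dilution just before measurement on Monday. Arginine may weaken oligomers, so we will compare two residual concentrations with matched blanks and calibrants.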